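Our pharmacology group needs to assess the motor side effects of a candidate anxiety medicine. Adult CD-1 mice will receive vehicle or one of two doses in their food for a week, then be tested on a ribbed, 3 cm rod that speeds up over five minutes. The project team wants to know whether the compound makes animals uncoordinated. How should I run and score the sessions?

Time both the first passive rotation and the fall in every trial, and count the rotations. A passive rotation is a full turn during which the mouse just hangs on. Any time after it is included in fall latency, so a treated animal could keep pace as long as a control and still land earlier.

That pattern is known in young adult Myt1l+/- mice on a C57BL/6N background. Whether your compound produces it in CD-1 mice is something to check. If it does, removing animals at their first turn would hide a side effect, and using only the fall sensor could get it labeled incoordination without support.

1. Weigh each mouse on the test days, and keep the scorer blind to treatment.
2. Schedule three trials on each of two days, leaving 60 minutes or more between trials.
3. Take a split time at the first complete passive turn and let the mouse continue.
4. Stop the clock when it falls, or at 300 seconds, and save that time with the number of turns.
5. Label any trial without a turn, and copy its final time into the first-rotation field.
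6. Compare each dose with vehicle at both endpoints. Matching losses mean that the effect arises before clinging. A loss confined to fall latency points to the period afterward.
7. Agree beforehand how much lost walking time would matter, and call that phase unaffected only if the confidence interval excludes such a loss.
8. If there is a late effect, see whether it survives comparison within sex at similar body weights. If it does not, suspect weight. If it does, measure grip and beam walking, since the timing cannot distinguish a weak hold from poor balance following a turn.

Tell the team in which phase the doses separate from vehicle, and book the grip meter and beam to address their coordination question.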